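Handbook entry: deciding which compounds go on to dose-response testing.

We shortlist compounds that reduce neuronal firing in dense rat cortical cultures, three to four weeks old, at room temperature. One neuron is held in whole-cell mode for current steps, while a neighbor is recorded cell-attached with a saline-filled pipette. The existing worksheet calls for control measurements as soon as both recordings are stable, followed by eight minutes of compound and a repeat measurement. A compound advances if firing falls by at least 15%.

The control measurement falls just after a seal, while the treated measurement comes much later. Sealing mechanically launches a calcium wave that briefly raises evoked firing in responding neighbors by about a quarter. Recovery alone could therefore carry an inactive compound past our cutoff.

1. Approach at minimal pressure while recording the patched cell. A depolarization lasting tens of seconds identifies a likely responder. Gentle pressure only weakens the wave, and saline filling does not stop it.
2. Wait ten minutes after the final seal, and never less than five. Reset the timer after failed approaches, because they also stimulate cells. Do not judge recovery by input resistance, which is unaffected.
3. Take the control spike log and then the current steps, so that stimulation cannot disturb the log. The wait covers the cell-attached neuron too, as a precaution.
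4. Apply compound or vehicle on identical schedules, and score the decrease relative to vehicle to allow for drift.
5. Retest earlier hits, since their controls may have been inflated.

Recovery timing is approximate. Confirm it in untreated responders by comparing steps at 2, 5 and 10 minutes with a rested baseline taken before the approach.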